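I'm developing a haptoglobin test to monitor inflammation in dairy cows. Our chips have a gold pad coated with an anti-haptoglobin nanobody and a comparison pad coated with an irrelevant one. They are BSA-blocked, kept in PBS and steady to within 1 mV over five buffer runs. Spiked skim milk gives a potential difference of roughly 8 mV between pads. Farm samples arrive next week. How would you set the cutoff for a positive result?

Base it on controls that have seen protein. Milk proteins may move the comparison pad's potential without staying attached, despite BSA, creating an error that buffer runs never show.

Try haptoglobin-free milk and all your standards on spare chips. Should that pad shift, soak both pads overnight in 10 nM lysozyme in 1× PBS at 4 °C, then rinse and rebaseline. The recipe is unproven in milk, so confirm that it quiets the comparison pad and preserves haptoglobin binding. Place your cutoff three standard deviations past the milk-exposed controls' mean, in the binding direction.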